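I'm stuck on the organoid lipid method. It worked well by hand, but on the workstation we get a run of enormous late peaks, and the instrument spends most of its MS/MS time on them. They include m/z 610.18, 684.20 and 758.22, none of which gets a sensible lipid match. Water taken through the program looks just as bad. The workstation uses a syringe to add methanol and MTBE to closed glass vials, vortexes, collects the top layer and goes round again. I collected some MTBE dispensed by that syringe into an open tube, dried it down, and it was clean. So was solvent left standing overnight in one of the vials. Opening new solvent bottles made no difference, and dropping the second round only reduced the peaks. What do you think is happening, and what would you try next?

I think MTBE is extracting silicone from the pierced vial septa. Those masses, 74.02 apart, match ammonium adducts of cyclic siloxanes. A typical septum has a thin PTFE face over silicone, and once the needle breaks it, vortexing washes solvent into the exposed layer and over any fragments. That explains your controls: neither open dispensing nor standing in a vial involved shaking against a punctured septum, and dropping a round only reduced the exposure.

To confirm it, put your usual solvent mixture into three vials. Vortex one with an intact cap, one with a cap the robot has pierced the usual number of times, and pierce the third but leave it standing. Collect with a glass pipette, then dry and reconstitute as normal. If only the pierced, vortexed vial is bad, splashing is the cause. If both pierced vials are bad, the needle is probably carrying silicone in, so check for a burr or blunt tip. If the intact one is bad too, change the caps. If all are clean, test the collection vial's septum and the syringe wash station.

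The most direct fix is plain PTFE discs with no backing, which should remove most of the signal. Pair them with a conical side-port needle (point style 5), since blunt needles can core the discs and even conical ones with a bottom port can clog. The discs don't reseal, but that's usually manageable if you keep waiting vials at about 4 °C and process them promptly. Check for leakage during vortexing and weigh a pierced vial over a full run to measure MTBE loss. Aluminium foil liners are another option, with the same checks. Pre-slit and PTFE/silicone/PTFE septa still expose silicone when pierced, and rubber backing is only a partial fix.

If leakage is a problem, add the solvents to open vials, cap, vortex and pierce only to collect, with a fresh cap for round two. Either way, add internal standards first and keep the second extraction, since dropping it loses phospholipids and lysophospholipids. Change the collection vial caps as well.

Afterwards, rinse the syringe, replace the wash solvents and flush the column with your strong solvent until blanks taken through the whole program are clean. An exclusion list will recover MS/MS time on existing extracts, but won't fix ion suppression, so be cautious about late eluters such as triglycerides and cholesteryl esters.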